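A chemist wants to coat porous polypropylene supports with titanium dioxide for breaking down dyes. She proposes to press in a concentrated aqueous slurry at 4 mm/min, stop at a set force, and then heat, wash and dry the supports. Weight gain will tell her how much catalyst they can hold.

**Does reaching the force ensure good loading?**

No. Calcium carbonate slurry coats porous polylactic acid sparsely at 1–5 mm/min despite reaching the target force, and uptake increases until about 100 mm/min.

**How should she check her own materials?**

She should press a few supports at 5, 100 and 200 mm/min straight to one force below yield, then heat, wash, dry and weigh them identically.

**Which setting should she adopt?**

She should plan provisionally on 100–200 mm/min and settle on a speed where the weight gain stops rising.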